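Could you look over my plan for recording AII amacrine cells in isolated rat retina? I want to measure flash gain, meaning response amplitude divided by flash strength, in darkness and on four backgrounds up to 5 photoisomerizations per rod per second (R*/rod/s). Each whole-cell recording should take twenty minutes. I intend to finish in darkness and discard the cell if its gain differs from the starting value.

Test that rejection rule before adopting it. In On parasol ganglion cells of isolated peripheral macaque retina, dark gain falls slightly short of peak gain, and background light reduces the shortfall. This isn't established for rat amacrine cells, but if it carries over, you could discard sound recordings simply because they had seen light.

Keep your opening dark block, and run this check in fresh tissue.

1. Choose two or three flash strengths well below saturation and use them for every dark measurement. Subtract the preflash baseline and divide by strength, comparing each strength only with itself.
2. Measure dark gain, leave the cell in darkness for twenty minutes, and measure again. This shows what time alone does.
3. Measure gain on a dim reference background. Try 0.05 R*/rod/s, which gives reproducible gain in the macaque cells, and see whether it does in yours.
4. Run your four backgrounds.
5. Repeat the reference and dark measurements, judging changes against the scatter between trials.

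If neither changes, your original rule is adequate for this protocol. If the reference changes, or dark gain moves during the initial wait, suspect drift or incomplete recovery. Wait, retest, and exclude the cell if the difference remains. If dark gain alone changes, and only after light, the first thing to try is gathering all dark data at the start, normalizing to them, and judging stability on the dim reference.

The scientist wrote back, "Does anyone know why the macaque cells do that?"

The expert replied, "The cause hasn't been pinned down. One idea is that a nonlinear step suppresses responses in darkness and dim light relieves it. That guess can't tell us how your cells will behave, whereas the check can. Run it before you reject any cell on its final dark response."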